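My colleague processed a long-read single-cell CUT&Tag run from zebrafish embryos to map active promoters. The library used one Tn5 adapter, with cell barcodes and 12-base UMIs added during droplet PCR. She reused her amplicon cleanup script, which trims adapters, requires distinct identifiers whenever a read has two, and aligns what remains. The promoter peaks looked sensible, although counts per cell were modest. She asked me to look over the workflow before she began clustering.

The requirement for distinct identifiers has to go. It suits independently attached UMIs, but in this design most doubly tagged reads should carry one UMI twice. Each strand has complementary adapters and probably folds back to copy its own barcode and UMI. Her script deletes these sound reads when the copies agree exactly, and mistakes them for distinct pairs when they contain sequencing errors.

She should return to the raw reads, put both tags in the same orientation, and reconcile the cell barcodes, holding back pairs that cannot be resolved. Next she should compare within-read UMI edit distances with those from UMIs shuffled within each cell. A threshold that includes the zero peak and its shoulder, but few shuffled pairs, identifies the copies that can correct each other. Those reads belong in the analysis alongside the unmatched and single-barcode ones, all deduplicated by cell and insertion coordinates.

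Matched reads could be around half her usable data. That expectation comes from mammalian cells, so she should measure the share in zebrafish and confirm varied UMIs and singly aligned inserts before clustering.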